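When two processes move one signal the same way, crediting the whole change to one exaggerates it. Animal cells weighed in liquid can gain mass faster on entering mitosis, which looks like extra biosynthesis. The excess can instead come from swelling, possibly through ion uptake, so growth is better estimated with swelling inhibited.

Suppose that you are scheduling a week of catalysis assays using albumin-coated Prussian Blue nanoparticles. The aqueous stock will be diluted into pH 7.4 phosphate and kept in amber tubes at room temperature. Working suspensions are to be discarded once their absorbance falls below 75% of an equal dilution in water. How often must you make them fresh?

The discard rule compares different media and charges the entire difference to decay. Anything else the medium does to the signal is included, as swelling is included in growth. Here, moving to pH 7.4 reversibly shifts the band to shorter wavelengths and lowers it about 20% within seconds, without decomposition. You would discard suspensions that were still about 94% intact. No inhibitor is needed, because this contribution finishes long before appreciable decay.

1. Blank with particle-free phosphate at working temperature.
2. Dilute stock into that buffer, mix, and read at 685–690 nm within a minute. This is that tube's 100%.
3. Follow 100 × A(t)/A(0) at the same wavelength, confirming steady pH.
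4. Set the replacement interval by when this value reaches 75%.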